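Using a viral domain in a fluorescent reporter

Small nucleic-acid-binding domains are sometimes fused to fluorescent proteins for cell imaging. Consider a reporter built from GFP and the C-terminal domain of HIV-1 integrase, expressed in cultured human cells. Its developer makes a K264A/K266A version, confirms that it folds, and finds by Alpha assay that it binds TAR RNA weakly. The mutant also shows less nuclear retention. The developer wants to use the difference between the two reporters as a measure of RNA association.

Subtracting a mutant signal isolates RNA association only if the mutation leaves other relevant interactions intact. Human nuclei contain INI1/SMARCB1, whose acidic Rpt1 domain depends on the same integrase residues as TAR. K264A/K266A reduces both interactions comparably in the isolated domain, and switching to R269A/K273A does not help. A folding test reveals neither loss.

Validation therefore requires paired measurements. Assay the GST-tagged domains against biotinylated TAR and against His-SUMO-INI1 residues 183–304, working below saturation in approximately 100 mM NaCl. Subtract background from mutant and wild-type readings, and take their ratio for each partner. Add W235F and W235E, which respectively preserve and abolish both interactions. Then co-immunoprecipitate the actual reporters and probe for INI1, because the cellular behaviour of this mutant cannot be assumed from purified material.

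The mutant qualifies as an RNA-selective control only when its INI1 binding is close to wild type, given experimental variation. The likely outcome is a double loss. The imaging difference should then be reported as retention dependent on this surface, which could reflect RNA, INI1 or another partner.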